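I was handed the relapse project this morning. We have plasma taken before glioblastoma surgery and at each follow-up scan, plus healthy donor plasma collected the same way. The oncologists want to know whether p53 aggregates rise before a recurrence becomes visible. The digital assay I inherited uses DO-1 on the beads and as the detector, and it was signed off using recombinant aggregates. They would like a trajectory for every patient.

Before I fit any slopes, I need to know what would be changing. Ordinary p53 dimers and tetramers can bind DO-1 twice, so I could spend months plotting normal protein. The recombinant test doesn't reassure me, since it rewards brightness and lacks the background of real plasma.

I'll split aliquots from ten preoperative patients and ten donors, capture with DO-1, and compare the current detector with biotinylated PAb240. Its epitope is hidden in folded p53, so I expect lower counts but much better separation. I'll adopt whichever distinguishes the groups with donors close to blank, and only then thaw the serial samples.

Trajectories also need a stable scale. I'll use silica particles carrying both epitope peptides, because recombinant aggregates vary too much. I should check total protein normalisation and test odd spikes for anti-mouse antibodies. PAb240 can see unfolded monomers too, so I'll compare pulled-down clusters with denatured monomer by super-resolution imaging.

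Even good separation won't show that the marker anticipates relapse. I still have to test that against the scans.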